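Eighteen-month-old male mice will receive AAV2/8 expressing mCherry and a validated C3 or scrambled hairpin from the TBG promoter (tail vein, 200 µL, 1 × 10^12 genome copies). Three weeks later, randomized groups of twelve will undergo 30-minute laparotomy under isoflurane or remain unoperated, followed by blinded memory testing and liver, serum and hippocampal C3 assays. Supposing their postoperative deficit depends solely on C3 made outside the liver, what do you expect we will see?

The prediction depends on whether the vector could also silence the extrahepatic C3 driving the deficit. That would require substantial hairpin expression outside the liver. AAV8 does reach other organs, but it strongly favours liver, enters the adult brain poorly at this dose, and here uses a hepatocyte-selective promoter. Meaningful knockdown elsewhere is therefore unlikely.

After three weeks, the C3 hairpin should markedly lower liver and serum C3, while sparing local hippocampal expression and any surgery-induced rise in it. Hippocampal protein could dip slightly through loss of the blood-derived fraction. Memory will not be rescued, and both operated groups should be similarly impaired relative to their unoperated controls.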